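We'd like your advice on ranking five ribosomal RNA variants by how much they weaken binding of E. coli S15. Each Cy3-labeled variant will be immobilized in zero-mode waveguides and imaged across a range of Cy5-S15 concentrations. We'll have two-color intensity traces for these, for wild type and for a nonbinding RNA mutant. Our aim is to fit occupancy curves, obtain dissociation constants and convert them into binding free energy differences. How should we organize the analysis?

A rushed analysis could make weak variants look too tight and scramble your ranking. In this system, some traces have an acceptor signal that wanders without a donor drop. That inflates FRET, so a midpoint cutoff can add false bound time. Surface-stuck protein is the probable source, but this is unconfirmed. What matters most is requiring a donor drop before counting a frame as bound.

1. Subtract background and examine both channels. Flag traces where the acceptor wanders over a flat donor. Keep the midpoint wherever the states are well separated and the baseline stays clearly below it.
2. Remove donor blinks and bleaching, since a dark donor can imitate binding in this calculation.
3. For each flagged trace, estimate the no-FRET donor intensity, D0, from the median of the upper donor plateau.
4. Calculate M(t) = A(t) × [D(t) − D0]² for every frame, with A the acceptor and D the donor. Binding makes both factors large, while acceptor-only signal leaves the second near zero.
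5. Set one threshold per trace and call frames above it bound. Stray signal raises bound M, so read that level where stray signal is weakest. Start at one eighth to one quarter of it, the calculated value for a half-occupied frame, provided this clears the noise.
6. Overlay the calls and check for opposing steps at arrival and departure.

Is success guaranteed? No. M is workable for S15 with a stable donor and bound FRET around one half, but it hasn't been shown to be more accurate than adjusting cutoffs manually. If a variant gives low FRET or several bound states, its performance there is unsettled.

Score a sample with both M and the midpoint, including your waviest traces and the donor-labeled nonbinding mutant at working protein concentrations. This shows whether stray signal distorts the calls, though not where it comes from. If M finds events in the mutant, revisit blinking, D0 and the threshold. Keep the midpoint where the methods agree, use M where FRET calls lack a donor drop, and fit your occupancy curves from those assignments.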